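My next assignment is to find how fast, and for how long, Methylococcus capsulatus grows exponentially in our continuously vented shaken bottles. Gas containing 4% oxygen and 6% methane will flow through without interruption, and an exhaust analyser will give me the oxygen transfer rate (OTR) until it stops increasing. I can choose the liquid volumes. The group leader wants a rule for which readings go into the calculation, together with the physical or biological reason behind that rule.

I should inspect ln(OTR) against time before assuming that exponential growth lasts until OTR flattens. In intermittently sealed flasks at 3.4% oxygen, one strain of this species starts slowing some six to nine hours earlier, and fitting through that shoulder underestimates its growth rate. Whether vented bottles on our gas do likewise is open.

As for the reason, I must tell her that it is unsettled. Headspace oxygen in those flasks falls during closures and as the culture grows, which weakens the driving force and might produce the rounding. Alternatively, the cells may respire progressively more slowly as dissolved oxygen drops. Having no closures therefore does not guarantee me a sharp corner.

The check works under either explanation. I will compare when the log plot stops being straight with when OTR levels off. I will also use several volumes, calling the plateau oxygen-transfer-limited if larger ones settle lower, near kLa times oxygen saturation for our gas, with methane transfer capacity left over.

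If the two times coincide, I will fit up to the corner. Otherwise, I will end both the fit and the exponential phase at the earlier time.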